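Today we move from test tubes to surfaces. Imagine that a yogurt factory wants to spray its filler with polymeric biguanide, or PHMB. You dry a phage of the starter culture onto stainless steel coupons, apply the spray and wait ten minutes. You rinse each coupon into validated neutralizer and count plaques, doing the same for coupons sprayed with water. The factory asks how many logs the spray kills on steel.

A bacterial lawn cannot tell one phage from a hundred stuck together. Either gives you one plaque, whether it came from a tube or a coupon. PHMB can stick intact phages together, so your simple comparison might credit it with kill that never happened. And your neutralizer control? Those phages never saw active spray.

So build the experiment differently. Load enough phage to see a four-log drop, with 1% whey as soil. Use water and several doses, including the label dose, in three independent trials. Take separate coupons before spraying and at 2, 10, 20 and 30 minutes. Neutralize immediately, keeping mixing and holding identical. Plate every tenfold dilution, going beyond where you expect nothing, because dilution may break clumps apart.

Now give each plate its own estimate. Plaque-forming units per coupon equal plaques times recovery volume, divided by the product of plated volume and dilution.

Here is the part that matters most. First, do the dilutions agree? With N plaques across two neighboring, equally plated dilutions, expect N/11 on the weaker, with a standard deviation of 0.29√N. Second, do later coupons ever exceed earlier ones by more than your water coupons scatter? Dead phages don't come back.

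If either check keeps failing, say that inactivation cannot be quantified and that you suspect aggregation. Give the highest well-supported estimate from ten minutes onward as minimum survival. That alone may fail the spray. If both pass, take log₁₀ of control over treated, and call it a reduction in recovered plaque-forming units.

Stable clumps can still fool you, so ask for electron microscopy of treated and untreated phage. Whole particles in clusters suggest aggregation, while empty heads and broken tails show destruction. Unchanged protein gels prove nothing. The evidence here is thin and comes from suspensions, so check several of the factory's own isolates before recommending anything.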